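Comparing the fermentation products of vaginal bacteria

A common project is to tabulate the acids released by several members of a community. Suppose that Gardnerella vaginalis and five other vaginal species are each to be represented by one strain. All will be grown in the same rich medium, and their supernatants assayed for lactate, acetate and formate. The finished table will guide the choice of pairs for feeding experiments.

Although each row bears a species name, it reports the behavior of a single strain. Filling the panel with type strains can therefore mislead. In G. vaginalis ATCC 14018, a premature stop codon interrupts the pyruvate formate-lyase gene, and formate secretion is undetectable. UPII 315-A and other Gardnerella do secrete formate. Choosing the type strain would conceal both a product and a possible pairing with a formate-consuming, Eggerthella-like anaerobe.

Work backward from the table's columns. Lactate calls for lactate dehydrogenase, acetate for phosphate acetyltransferase and acetate kinase, and formate for pyruvate formate-lyase and its activating enzyme. Establish which genes are usual in each species, then examine each candidate's complete reading frames. A database hit is insufficient, since interrupted genes still match.

Next, assay triplicate cultures after roughly two days of anaerobic growth, correcting for sterile medium. Admit correctly identified strains with intact pathways and demonstrated secretion, letting type status decide only between equals.

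Knowledge of these differences rests on few isolates in rich media. Test additional strains before generalizing yields, and do not treat culture concentrations as vaginal concentrations.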